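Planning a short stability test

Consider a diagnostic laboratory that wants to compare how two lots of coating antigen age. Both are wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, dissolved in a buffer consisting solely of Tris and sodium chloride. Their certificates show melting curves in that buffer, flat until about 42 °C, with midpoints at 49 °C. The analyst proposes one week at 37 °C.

A melting temperature is a sound guide when it belongs to the construct and solution being incubated. Trouble arises when a detergent-free value is applied to a formulation containing detergent. With 0.75% CHAPS, for instance, this antigen's midpoint appears to fall to about 37 °C, and a suitable hold is near 25 °C. Such shifts are inconsistent between proteins, even in direction, and should be measured whenever a detergent is introduced.

Here the solution contains only Tris and salt, and the certificates describe that very solution. The proposed temperature lies 12 °C below the midpoint and comfortably short of the onset, so the analyst should proceed at 37 °C.

Sealed aliquots of each lot go into the incubator, while reference aliquots stay at −70 °C. Receptor binding is assayed at the start and after one, three and seven days. Dividing each reading by that of its frozen reference gives the fraction of activity retained, and the lots are compared by how quickly that fraction declines.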